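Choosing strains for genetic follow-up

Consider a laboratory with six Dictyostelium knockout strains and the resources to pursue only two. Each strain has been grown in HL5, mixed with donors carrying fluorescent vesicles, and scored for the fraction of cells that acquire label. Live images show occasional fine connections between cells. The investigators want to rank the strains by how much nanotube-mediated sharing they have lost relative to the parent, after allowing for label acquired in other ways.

Measure each strain's background in 50 µM cytochalasin D before ranking anything. Calculate its score as the labelled fraction in vehicle minus the labelled fraction in cytochalasin D, then rank by the drop from the parental score.

The latrunculins familiar from mammalian work could scramble this order. Dictyostelium makes nanotubes in 5 µM latrunculin A, and 10 µM latrunculin B makes them some 25 times more common. Microtubules may sustain the connections once F-actin is disrupted. A strain that builds tubes readily could thus receive the largest background correction and appear the most defective.

Support for these doses is narrow, and mutants may respond differently. For every strain, compare vehicle, cytochalasin D, 10 µM latrunculin B and the two drugs together at equal DMSO. After 20–60 minutes at 22 °C, image the living cells with the drugs still present. Both cytochalasin conditions should lack tubes, while the latrunculin-treated parent should display many.

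An engulfment or motility defect can also lower a score, so film cargo crossing tubes before committing to two strains.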